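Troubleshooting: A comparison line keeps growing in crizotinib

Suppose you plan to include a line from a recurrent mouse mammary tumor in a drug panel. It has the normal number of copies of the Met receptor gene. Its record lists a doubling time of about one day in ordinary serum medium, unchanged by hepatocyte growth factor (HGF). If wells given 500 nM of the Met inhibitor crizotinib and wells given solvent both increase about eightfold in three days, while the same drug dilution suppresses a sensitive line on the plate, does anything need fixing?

Nothing needs fixing. That result would mean the line is insensitive to crizotinib at this dose.

Matching counts can mislead when the control cells are not dividing. One Met-amplified line from a recurrent mouse mammary tumor needs HGF, the ligand for Met, to proliferate, and it stalls in ordinary medium. Supply HGF and it grows, and crizotinib suppresses that growth. This requirement has not been a consistent finding across labs, which is why an unfamiliar amplified line should be tested with and without the ligand.

Your line's record shows that HGF makes no difference to its growth. Its controls would also have completed about three doublings, leaving plenty of room to see inhibition. Ordinary medium is the right choice, so follow the normal procedure.

1. Seed replicate wells in the usual medium, sparsely enough that they will not become crowded within three days.

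2. Count a set of wells when treatment begins. This gives the baseline from which growth is measured.

3. Give the remaining wells either 500 nM crizotinib or an equal amount of its solvent, and incubate them for three days.

4. Count again and calculate each well's doublings as log2(final count/starting count). An eightfold increase equals three doublings.

5. Subtract the mean doublings with the drug from the mean doublings with solvent, and report the difference with its uncertainty. A difference near zero in briskly growing cells means that the drug did little or nothing to their proliferation.

6. State the medium, dose and exposure time alongside the result so that others know what was tested.

If the counts match as supposed, record the line as insensitive to 500 nM crizotinib, keep it in its ordinary medium, and move on to the rest of the panel.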